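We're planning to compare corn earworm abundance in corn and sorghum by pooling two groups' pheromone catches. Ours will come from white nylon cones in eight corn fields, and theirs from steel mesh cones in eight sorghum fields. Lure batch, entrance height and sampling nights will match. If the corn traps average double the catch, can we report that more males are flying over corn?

Your counts depend on animals bringing themselves to a sampler, and the sampler's appearance changes with the thing being compared. When sight helps an insect reach a scent, a more visible device can record more from the same population. Here all the bright traps are in corn, so corn would probably look richer even if the crops were equal.

Earworm males apparently steer by brightness as well as pheromone, and bare wire can catch less than half as many as white nylon. That could account for your entire difference.

Use one design in both crops. For good catches, take wire cones and wrap cone and collector in white cheesecloth, with identical weave and layers and open entrances. Don't just wrap the sorghum traps or apply a correction factor, since the gain varies and wrapped wire may outcatch nylon. If you must mix designs, calibrate them in each crop, in replicated blocks rotated nightly.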